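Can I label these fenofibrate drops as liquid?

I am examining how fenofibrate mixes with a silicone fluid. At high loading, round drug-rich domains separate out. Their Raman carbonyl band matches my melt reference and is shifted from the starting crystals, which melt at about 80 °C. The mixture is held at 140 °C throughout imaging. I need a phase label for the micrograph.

Best answer: Yes, label them as liquid drug-rich droplets.

A match to the melt can mislead when droplets are supercooled, as when a high-melting drug separates from water at body temperature. Under those conditions, a polymorph missing from your references may grow inside them, retain their shape and share the melt's band position. You would then have to look for order independently, across the sample and over time, using second harmonic generation, polarized microscopy or diffraction.

Your images were taken at 140 °C, about 60 degrees above the melting point of the stable crystal. Fenofibrate's known metastable forms melt lower still. Crystals cannot persist at your stage temperature, so there is no hidden solid for the band to be confused with, and an extra crystallinity measurement would add nothing.

Proceed with the normal comparison. Subtract the silicone background, display the domain spectrum beside the melt spectrum, and caption the image "Liquid fenofibrate-rich droplets in silicone fluid at 140 °C." Keep the temperature in the caption, since the assignment applies to that condition.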